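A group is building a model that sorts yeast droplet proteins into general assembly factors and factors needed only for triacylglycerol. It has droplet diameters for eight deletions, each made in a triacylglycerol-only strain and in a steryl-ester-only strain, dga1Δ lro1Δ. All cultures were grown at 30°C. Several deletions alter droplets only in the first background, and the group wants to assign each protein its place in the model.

A droplet image can reveal faulty packaging only to the extent that the cell has lipid to package. The method follows from that.

1. At 30°C, cells limited to steryl esters form a few small droplets or none. Normal and faulty assembly therefore look similar, even when seipin is missing. A general factor could thus be misfiled as specific to triacylglycerol.

2. Measuring more droplets will not enlarge that difference, so the culture must change. **Growth at 37°C for 24 hours** raises steryl ester content and takes cells with three or more droplets from a minority to roughly two thirds. Seipin loss then becomes striking. Start from overnight cultures at OD600 0.1, using inositol-free synthetic medium, 2% glucose and 200 rpm.

3. A negative means something only if a defect could have appeared. Hence grow the parent and a matched sei1Δ strain beside the deletions, with three biological replicates and a 30°C set. Require viable stationary cultures, extra droplets in the warm parent and an obvious sei1Δ phenotype.

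4. Droplets lie throughout the cell and can touch. Hence stain with 1 µg/mL BODIPY 493/503, make maximum projections of complete confocal stacks, threshold and apply a watershed. Record the fitted ellipse's major axis for objects of circularity 0.8–1.0, and inspect rejects for clusters.

5. Faulty assembly can yield undersized and giant droplets together, leaving the mean unchanged. Hence compare distributions of about 1,500 diameters per genotype in 0.05 µm bins, judging Gaussian against log-normal fits by Akaike's information criterion. The parent should be roughly Gaussian. Also count droplets in at least 100 cells, retaining zeros.

6. A deletion abnormal in both backgrounds belongs among the general factors. One still normal at 37°C is only provisionally specific, because the sensitivity gain is known just for seipin complex mutants. Heat also alters membrane lipids, so the model should not attribute every new defect to steryl ester load.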